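To find which pectate lyase best breaks down plant tissue, you inject the purified enzymes into leaves and watch them soften. One buffer for all sounds fair. But some of these enzymes prefer acid and others alkali, so your ranking partly records whose preference you happened to meet. Identical conditions need not give equal opportunity.

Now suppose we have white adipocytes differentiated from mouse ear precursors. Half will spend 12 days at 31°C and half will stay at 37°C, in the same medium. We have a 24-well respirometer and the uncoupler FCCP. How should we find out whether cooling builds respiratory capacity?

Again our contestants come from different backgrounds, and whichever we test further from home may lose unfairly. The cultures are our enzymes, and temperature is our pH. Choose 37°C by habit, and we may decide that cooling built nothing.

Here is what you couldn't deduce from the leaves. Basal respiration is about 2.5 times higher in cool-adapted adipocytes at either temperature. It is their higher FCCP maximum that shows at 31°C and can be hidden at 37°C, and we don't know why. So matching maxima at 37°C demonstrate neither unchanged capacity nor lost reserve.

You could give each enzyme its own best buffer, but warmth itself speeds respiration, so we need all four combinations. Run both cultures at 31°C and both at 37°C, allow about 90 minutes to equilibrate without CO2, normalize to DNA, and compare maxima within each temperature.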